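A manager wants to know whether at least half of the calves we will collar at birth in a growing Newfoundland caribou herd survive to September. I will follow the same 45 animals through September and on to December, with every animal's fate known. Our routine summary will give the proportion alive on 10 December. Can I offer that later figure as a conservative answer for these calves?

These data come from checking off a fixed list of individuals as alive or dead. Late dates can mislead when ratios come from whichever groups a crew happens to see. Such counts run higher later in autumn in growing Newfoundland herds.

Here, though, every calf is accounted for and the denominator stays at 45. Any calf alive in December was alive in September, so survival cannot rise. I will report December survival as a lower bound, without adjustment, and answer yes if at least 23 remain alive.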